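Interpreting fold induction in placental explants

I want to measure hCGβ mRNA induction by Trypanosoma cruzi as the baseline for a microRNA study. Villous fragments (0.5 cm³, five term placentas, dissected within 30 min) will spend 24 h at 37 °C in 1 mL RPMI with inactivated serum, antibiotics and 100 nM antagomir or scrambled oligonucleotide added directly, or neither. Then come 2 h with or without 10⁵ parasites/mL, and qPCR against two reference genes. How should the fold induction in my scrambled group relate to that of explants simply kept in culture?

I first wonder whether the oligonucleotide treatment could injure the villi, since hCGβ comes from the exposed syncytiotrophoblast. But transfection injury mostly comes from cationic lipids or electroporation, and neither is used here. A scrambled sequence added directly at 100 nM is a mild exposure. Innate immune stimulation or backbone toxicity would have to change the response to parasites appreciably, and I think that unlikely with a standard control at this dose.

Then I consider the culture itself. Roughly half a gram of tissue in 1 mL for a day is crowded, so oxygen and nutrient shortage could alter basal hCGβ and blunt induction. That could affect the size of the response, and smaller pieces or more medium would help. Both groups experience it equally, though, so it gives me no reason to expect them to differ.

I therefore expect about the same fold induction in scrambled and culture-only explants, with a ratio near one. If the culture-only tissue doubles its hCGβ mRNA, the scrambled tissue should roughly double it too. I would calculate each induction against its own parasite-free partner from the same placenta, and use the scrambled value as the baseline for the antagomir.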